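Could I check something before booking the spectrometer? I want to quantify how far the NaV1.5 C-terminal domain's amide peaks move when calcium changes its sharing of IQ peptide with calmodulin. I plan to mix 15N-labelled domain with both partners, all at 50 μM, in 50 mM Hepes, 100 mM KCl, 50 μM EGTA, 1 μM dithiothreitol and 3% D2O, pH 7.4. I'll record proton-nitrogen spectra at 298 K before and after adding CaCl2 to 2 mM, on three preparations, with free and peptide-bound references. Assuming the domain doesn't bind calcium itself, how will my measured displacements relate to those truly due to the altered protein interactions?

Let's list what adding calcium changes besides the protein interactions. First, EGTA releases about two protons per calcium bound at this pH, and amide peaks can be pH-sensitive. We have only 50 μM EGTA, so we release about 0.1 mM protons. Near its pKa, 50 mM Hepes absorbs roughly 28 mM per pH unit, giving a drop of about 0.004. Even if calmodulin released a few protons per molecule, we would stay around 0.01. We would need nearer 0.1 to move sensitive peaks appreciably, so we can dismiss acidification.

Next we have the salt. Adding 2 mM CaCl2 raises ionic strength by at most 6 mM on a background of roughly 120 mM. With no calcium binding by the domain, we would expect shifts of a few thousandths of a proton ppm at most, against hundredths to tenths for a change in peptide binding. That matters only for displacements already near our detection limit. EGTA and calmodulin together take up about 250 μM calcium, so we have ample excess to drive the change.

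We should therefore measure displacements that closely match those due to the altered protein interactions, within ordinary peak-position precision. The free and peptide-bound references will show whether peaks move along the line between those states or, in slow exchange, trade intensity between them. We can book the spectrometer as planned and add the calcium from a concentrated stock to keep dilution negligible.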